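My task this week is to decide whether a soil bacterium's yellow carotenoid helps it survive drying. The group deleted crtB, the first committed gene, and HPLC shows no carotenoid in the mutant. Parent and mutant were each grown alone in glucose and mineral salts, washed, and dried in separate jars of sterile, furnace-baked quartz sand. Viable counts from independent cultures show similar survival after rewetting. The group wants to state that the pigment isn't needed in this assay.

I should run the standard survival comparison and accept the group's conclusion if the estimate is tight enough. An early deletion can mislead when a host, neighboring microbes or organic material provides an intermediate that the remaining enzymes turn into product. In that setting I would want a downstream deletion and a feeding test. These cells, though, grew alone on glucose and salts and then sat on baked quartz. Nothing there could supply a carotenoid intermediate, so the lack of pigment in culture carries over to the jars. The crtB mutant answers the question as it stands.

For each jar, I'll calculate log10 of the viable count after drying divided by the count before. I'll compare strains using independent cultures as the replicates and report the difference with a confidence interval. Provided that interval rules out a meaningful survival cost, I'll write that the carotenoid is dispensable for surviving this drying treatment on clean sand. No further strains are needed.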